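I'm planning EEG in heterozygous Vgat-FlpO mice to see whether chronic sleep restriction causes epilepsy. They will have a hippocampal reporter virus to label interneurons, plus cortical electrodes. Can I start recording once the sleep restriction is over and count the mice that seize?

Start earlier, or you could blame sleep loss for epilepsy they already had. Roughly half of adult carriers in one C57BL/6N colony seize after just the injection and implant. That is established only there, but yours needs checking. Give them two weeks to heal, record a continuous week of video-EEG, and continue through restriction and four weeks afterward. Record normally rested carrier littermates with identical surgery too, since a quiet week can miss rare seizures. If mice seize beforehand, compare the groups' changes and conclude at most that sleep restriction aggravated their epilepsy.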